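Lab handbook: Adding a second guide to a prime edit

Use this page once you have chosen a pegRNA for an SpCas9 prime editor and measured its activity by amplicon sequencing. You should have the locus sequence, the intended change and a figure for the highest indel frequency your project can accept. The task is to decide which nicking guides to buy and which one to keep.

A nick that depends on the edit comes mostly after editing, so it causes fewer indels than simultaneous nicks do.

1. Scan the edited allele, opposite the pegRNA protospacer, for 20-base targets followed by NGG or NAG. NGG alone often yields nothing overlapping the edit, and weak NAG recognition can suffice.
2. Label targets PE3b when the edit alters the protospacer or creates the PAM. Impose no minimum spacing, because their protection comes from timing.
3. Buy these first, favoring new PAMs and edits within about ten bases of the PAM, because distant mismatches discriminate poorly. Break ties in favor of NGG.
4. Give spare slots to NGG guides nicking 40–100 bases away. They rank last because they also nick unedited DNA.
5. Sequence replicates with untreated and pegRNA-only controls. Support for NAG is limited, and inactive guides look clean too.
6. Among guides that beat the pegRNA alone within your indel limit, keep the best correction-to-indel ratio. If there are none, omit the nick, since it adds risk without enough benefit.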